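When you directly convert cells into a specific neuronal subtype, a general-purpose conversion medium can give you neurons but few of the kind you want. This happens in human stem-cell-derived glial progenitors converted with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Standard NDiff227 with its small-molecule cocktail (CHIR99021, SMAD inhibitors and valproate) leaves only a few percent of neurons positive for the dopaminergic marker tyrosine hydroxylase (TH). Cocktail-free B27/Neurobasal gives roughly ten times that fraction or more. Overall neuron yield is similar, so counting only neurons hides the loss.

In B27/Neurobasal, the cocktail lowers the TH fraction, chiefly because of its 2 µM CHIR99021. The base also matters, and the full gain belongs to changing both, so copy the whole recipe before varying its parts.

Give 2 µg/mL doxycycline from day 1 onward. On day 3, switch to Neurobasal with B27 without vitamin A (1:50), non-essential amino acids (1:100), L-glutamine (1:100) and penicillin-streptomycin (1:500). Add 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP, and omit the entire cocktail. Expect about a fifth of neurons to be TH-positive at day 14 and a third at day 21, with more dividing cells left over.

To check, split one transduced batch between your usual medium and B27/Neurobasal with full cocktail, no CHIR99021 or no cocktail. At day 14, count TH-positive cells and TAU-positive neurons per well. By day 21, the cocktail-free cultures release dopamine when depolarized, but more TH does not establish midbrain identity.

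Don't assume that the benefit carries over to primary glia, other factors or subtypes, or conversion without REST knockdown.

Adult fibroblasts converted with additional Lmx1b, Foxa2 and Otx2 still need part of the cocktail. Removing all of it sharply reduces neuron yield, and removing CHIR99021 lowers the TH fraction. For them, switching to N2/DMEM/Neurobasal and omitting only valproate roughly doubles the standard TH fraction, though dopamine release stays undetectable. Starting cell type is a possible reason for the contrast, perhaps through glial progenitors being developmentally closer to neurons. However, the protocols also differ in factors, vectors and timing, which could explain it instead. Running both cell types side by side under one protocol would settle whether the starting cell matters.

The standard medium remains reasonable for these glial progenitors when any neuronal subtype will do. For dopaminergic neurons from these progenitors with these factors, use cocktail-free B27/Neurobasal. For other conversions, compare media by subtype yield before dropping the cocktail.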